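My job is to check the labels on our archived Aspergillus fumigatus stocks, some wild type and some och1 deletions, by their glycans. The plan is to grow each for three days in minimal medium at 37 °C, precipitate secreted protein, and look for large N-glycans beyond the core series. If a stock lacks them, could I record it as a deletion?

I would be inferring "cannot make" from "is not making" in a single sparse environment. Wherever output needs a prompt, capable and incapable cells look alike until it arrives. Some intestinal T cells pass for nonproducers of the immune signal IFN-γ under routine stimulation, yet make it once primed with IL-23.

My wild types would be the unprimed cells. They make no detectable Och1-dependent glycans in minimal medium, probably because och1 is insufficiently expressed, so I could relabel every good stock as a mutant. Absence would tell me nothing about genotype.

Sabouraud broth does elicit these glycans. I will grow the stocks in one batch of it, beside the minimal cultures, with an authenticated parent, a known deletion and an uninoculated blank. I will also include a constitutive gpdA-och1 complement: if it gives the peaks and the parent doesn't, induction has probably failed and I need another medium. I will score unknown stocks only where the authenticated parent shows peaks that the deletion and blank lack.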